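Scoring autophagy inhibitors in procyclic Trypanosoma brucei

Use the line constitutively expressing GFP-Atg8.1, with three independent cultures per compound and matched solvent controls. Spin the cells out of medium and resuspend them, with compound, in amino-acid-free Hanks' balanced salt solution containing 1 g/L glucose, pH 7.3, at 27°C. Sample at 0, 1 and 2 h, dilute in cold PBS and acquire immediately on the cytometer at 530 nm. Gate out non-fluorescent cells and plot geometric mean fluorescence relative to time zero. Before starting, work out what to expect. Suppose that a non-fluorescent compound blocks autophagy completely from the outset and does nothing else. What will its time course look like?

The obvious expectation is a flat line. Autophagy carries GFP-Atg8.1 to the lysosome, where acid quenches the GFP and proteases degrade it. A complete block prevents that loss, and with no amino acids supplied, little new reporter is made.

The line would still fall if the buffer itself dimmed or depleted GFP. That would require marked cytosolic acidification, leakage from damaged cells or rapid degradation by another route. None is likely here. The buffer is isotonic and at pH 7.3, and its glucose supplies the ATP that cells need to maintain their internal pH. Folded GFP typically lasts many hours to a day, and 2 h of starvation allows very little dilution by growth. Any cells that do lyse and lose their GFP fall outside the gate.

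The flat line therefore holds. Expect the geometric mean to stay close to 100% of its starting value at both 1 and 2 h, while the solvent controls decline as autophagy consumes the reporter. Score inhibition from the gap between the two curves.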